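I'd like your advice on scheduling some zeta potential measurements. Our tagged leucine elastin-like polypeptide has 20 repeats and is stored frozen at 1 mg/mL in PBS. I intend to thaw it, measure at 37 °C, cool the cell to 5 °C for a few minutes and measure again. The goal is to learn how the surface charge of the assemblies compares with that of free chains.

Measure cold first. A tagged leucine polypeptide of this length stays aggregated after heating and brief cooling, so your second reading could describe aggregates too.

Sonicate the thawed sample on ice for 30 minutes and load it into a prechilled cell. Confirm a size below about 10 nm by dynamic light scattering at 5 °C before attributing anything to free chains. Since outcomes vary among labs, also size a spare aliquot after warming and recooling to learn what yours does. Heating precipitates sonicated material again, so put the 37 °C measurement last.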